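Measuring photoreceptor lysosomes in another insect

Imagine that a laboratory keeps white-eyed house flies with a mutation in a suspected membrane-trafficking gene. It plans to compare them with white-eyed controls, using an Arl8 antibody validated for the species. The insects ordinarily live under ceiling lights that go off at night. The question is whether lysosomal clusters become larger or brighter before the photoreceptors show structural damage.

Sampling straight from the rearing room risks missing a defect that depends on light. In white-eyed Drosophila with a mild crumbs allele, bright days and dark nights can reveal enlarged, brighter Arl8 clusters. Darkness erases that difference, and so does constant bright light, which produces clusters in controls. Whether a house fly mutant behaves similarly has to be tested.

Simply copying the bright cycle is also risky. Even within Drosophila, white-eyed Vps26, rdgC and culd mutants can suffer damage within four to ten days on cycles of 1,200–2,000 lux. Other defects need only room light: about a month at roughly 500 lux can reveal abnormal lysosomes in intact Vps29 photoreceptors.

The first experiment should therefore be a pilot, with the Drosophila settings serving only as starting points.

1. Divide each genotype between the usual brightness and 2,100–2,500 lux, measured where the insects sit. Give both groups 12 hours of light and 12 of complete darkness for five days, with matched diet and temperature.
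2. Dissect about six hours after lights-on. Stain for Arl8 and actin, and image with fixed settings.
3. Examine the rhabdomeres first. Clusters in a deteriorating cell cannot establish a change that precedes degeneration.
4. In coded stacks, use slices at least 1 µm apart and detect spots at least five standard deviations above the regional mean.
5. Divide each stack's mean spot size and intensity by the values for parallel controls under the same lighting. Treat individual flies as replicates.
6. If neither condition separates the genotypes, check dietary carotenoids and the control staining pattern. In Drosophila, Arl8 normally aligns near the rhabdomere bases, though anecdotally this is reliable only with bright days. Then try ten days or another marker.

Wherever rhabdomeres deteriorate, repeat with a shorter or dimmer exposure. For the main experiment, select the lowest piloted brightness that distinguishes mutants from controls while leaving the rhabdomeres intact.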